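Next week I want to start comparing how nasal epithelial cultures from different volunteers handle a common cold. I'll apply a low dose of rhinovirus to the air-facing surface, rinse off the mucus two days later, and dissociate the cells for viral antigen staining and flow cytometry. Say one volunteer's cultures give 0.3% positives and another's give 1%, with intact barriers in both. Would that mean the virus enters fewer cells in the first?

I couldn't conclude that. Airway cultures expel rhinovirus-infected cells while staying sealed, so the lower figure might reflect faster shedding, with the evidence lost in my rinse. Flow would also lump any positives lying on the surface together with those in the epithelium.

I'll save the rinses, count their antigen-positive cells, and fix whole inserts at earlier times as well as day two. After staining antigen, nuclei and ZO-1, I'll take confocal stacks through the full height of the culture and above it. With the antigen channel hidden I'll mark the sheet, then use XZ and YZ views to sort positives into those sharing the junctional belt, those above it and uncertain ones. Only the first group goes into my percentage of integrated cells.

Unexposed inserts will show whether surface cells are there anyway, a possible explanation for overlying positives in tonsil cultures. Positives appearing in the sheet before the rinse would favor entry followed by expulsion. I'll compare volunteers on integrated, overlying and shed counts together before calling either less susceptible.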